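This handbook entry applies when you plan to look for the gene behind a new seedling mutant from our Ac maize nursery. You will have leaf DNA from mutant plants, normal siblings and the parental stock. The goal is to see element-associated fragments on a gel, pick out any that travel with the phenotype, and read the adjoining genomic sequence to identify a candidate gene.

Our default is two-round transposon display. It produces real Ac junctions despite the repeats in maize, so routine adapter ligation or nesting would cost bench time and oligos unnecessarily.

1. Choose an outward-facing Ac primer that anneals at 72°C and carries a 19-base 5' tail. Check it for unrelated genomic matches, because limiting walker binding cannot remove products from those.
2. Select several walkers consisting of that tail, ten degenerate bases and a 3' six-base palindrome. Use one per reaction, since different palindromes offer different landing sites in the flanks.
3. Mix 30–40 ng DNA with 0.2 µM Ac primer and 0.3–0.5 µM walker. For any new template or primer, also set up each primer alone to reveal what it makes unaided.
4. Run about 20 cycles annealing at 72°C. These copy outward from Ac linearly.
5. Run one to three cycles annealing at 55–65°C so the walker can prime. Walker-to-walker products do not dominate, probably because they need two inefficient events where a junction needs one.
6. Dilute all reactions, controls included, 20- to 30-fold into mix with 0.4 µM tail primer. Run 23–29 cycles, annealing and extending at 70–72°C. One primer suffices because both ends now carry the tail.
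7. Inspect the controls, where faint smearing is acceptable. For walker-only bands, first try cutting the permissive cycles or switching walkers. Clone and sequence bands from the Ac primer alone before redesigning it, as they may come from neighboring inverted elements or from mispriming.
8. When only the complete reaction gives bands, clone and sequence a few. Look for Ac sequence beyond the primer followed by a flank, since even a misprimed product contains the primer itself.
9. Compare the family's lanes. The share of insertions recovered is unknown, so if no band follows the phenotype, try more walkers. If one does, sequence it and design a flank primer to genotype the wider family by ordinary PCR.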